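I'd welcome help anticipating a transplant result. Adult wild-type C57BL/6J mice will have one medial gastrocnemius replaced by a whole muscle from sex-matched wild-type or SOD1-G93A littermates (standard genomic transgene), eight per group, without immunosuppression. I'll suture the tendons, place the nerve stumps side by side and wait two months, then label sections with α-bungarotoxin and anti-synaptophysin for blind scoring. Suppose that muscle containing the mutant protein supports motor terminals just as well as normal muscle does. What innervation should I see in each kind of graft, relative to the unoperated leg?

The obvious expectation is that the two kinds of graft will look alike. Both receive healthy wild-type axons, and on your supposition both support terminals equally well. A free muscle graft loses most of its fibres to ischaemia, regenerates over the next few weeks and is reinnervated largely at the old synaptic sites. Two months is normally enough for that in a mouse.

What could make the similarity meaningless is a mutant graft that no longer contains mutant protein, because it has either silenced the transgene or been rebuilt from host cells. However, the new fibres come chiefly from the graft's own surviving satellite cells, which carry the donor genome. The standard transgene is stably integrated in many copies and driven by the widely active human SOD1 promoter, so there is no good reason for regeneration to switch it off. The host supplies vessels, inflammatory cells and perhaps some muscle nuclei, but it would have to replace nearly all the donor nuclei to remove the protein from these multinucleate fibres. Your host nerves should therefore meet muscle that expresses SOD1-G93A.

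The straightforward expectation holds. In both graft groups, most α-bungarotoxin-labelled endplates should be covered by synaptophysin-positive terminals, at a level approaching or somewhat below the nearly complete innervation of the unoperated leg. Expect some fragmented or partly occupied junctions from the grafting itself, to a similar extent in each group, with no additional deficit in the mutant grafts.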